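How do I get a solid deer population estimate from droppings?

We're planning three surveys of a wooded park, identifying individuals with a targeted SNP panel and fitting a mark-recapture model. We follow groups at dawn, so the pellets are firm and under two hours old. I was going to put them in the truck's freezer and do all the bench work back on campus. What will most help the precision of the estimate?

Your estimate depends on recognising the same deer twice, so I'd change what happens before the freezer. Pellets frozen whole and scraped afterwards can fail at most SNPs. Discarding those samples costs recaptures, and keeping them makes matches ambiguous.

Carry wide tubes preloaded with as much lysis buffer as your kit's first step requires. Drop in a pellet as you find it and shake, so the deer cells come off the entire surface while the pellet stays whole. Just letting it sit won't do much. Fish it out and freeze the buffer at −20°C. Keep it frozen until you extract it, no more than a month later.

This has little validation beyond fresh koala scat in humid conditions, so try it on your deer first and fix a shaking time and force for everyone. Look at the worst samples' missingness, the share passing your cutoff, and agreement between pellets from one animal, because genotyping errors can create phantom individuals. If washing proves unworkable, swab the fresh surface and allow for occasional bad failures.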